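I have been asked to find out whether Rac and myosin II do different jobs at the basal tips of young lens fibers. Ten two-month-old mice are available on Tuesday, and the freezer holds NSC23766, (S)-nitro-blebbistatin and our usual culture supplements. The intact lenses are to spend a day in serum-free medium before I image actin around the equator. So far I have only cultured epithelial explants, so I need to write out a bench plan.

My first decision is how much FGF2 to use, because FGF itself suppresses Rac-dependent protrusions. Habit says 100 ng/mL, but that is for driving differentiation. Already at 5–25 ng/mL, protrusions dwindle and tips crowd together, which could leave my Rac inhibitor nothing to remove. With none, the hexagons deform and gain protrusions and stress fibers. I want about 1 ng/mL.

1. I will make M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. Each 10 mL gets 10 µL of 1 µg/mL FGF2, prepared in PBS with 0.1% BSA.
2. I will find where each drug becomes toxic in this medium and stay below that. NSC23766 starts at 100 µM, since 200 µM makes fibers look abnormal. Nitro-blebbistatin starts at 40 µM, since even the customary 50 µM does so. Controls get matching solvent, with DMSO no higher than 0.2%.
3. I will fix a few lenses straight after dissection and culture the rest for 24 hours at 37°C in 5% CO₂.
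4. Fixation will be in 10% neutral buffered formalin for three hours to overnight. Phalloidin and Hoechst staining follows, overnight at room temperature in PBS with 1% Triton X-100.
5. I will line up vehicle and fresh images at the fulcrum. The youngest fibers should have smooth hexagonal bases, and slightly older ones should send lamellipodia posteriorly. Spikes among the hexagons would point to too little active FGF2, and compressed tips without those lamellipodia to too much. Either way, I would run 0, 0.5, 1 and 5 ng/mL and take the nearest match.
6. I will look in optical sections for shortened fibers and apically shifted nuclei to confirm myosin inhibition.

I cannot skip the fresh lenses. Support for these doses is mainly visual, and even 1 ng/mL may trim normal lamellipodia.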